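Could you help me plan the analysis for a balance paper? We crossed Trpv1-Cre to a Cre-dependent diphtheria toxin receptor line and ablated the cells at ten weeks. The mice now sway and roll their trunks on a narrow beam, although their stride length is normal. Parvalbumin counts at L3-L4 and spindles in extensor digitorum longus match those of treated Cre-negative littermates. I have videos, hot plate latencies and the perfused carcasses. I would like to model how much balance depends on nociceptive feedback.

Go back to the carcasses before fitting anything, because you may also have removed proprioceptors from the back. Some express Trpv1 before birth, and Cre will have switched their receptor on for life. Waiting until ten weeks does not protect them.

Your controls mainly describe limb proprioceptors, which are molecularly different. Only about a tenth of L3-L4 proprioceptors are back-type, against roughly six tenths in mid-thoracic ganglia. Multiply each share by the fraction killed: a hypothetical 40% kill removes 4% of your lumbar count but 24% of the thoracic count.

Here is what I would do in both groups. The first three jobs matter most.

1. Take out the T6-T9 ganglia and tally parvalbumin cells per ganglion, without pooling them with L3-L4. Runx3 co-staining helps exclude skin mechanoreceptors.
2. Run VGLUT1 and neurofilament on matched pieces of erector spinae alongside your leg muscle. Give totals of innervated spindles and tendon organs, since a percentage ignores any that are missing altogether.
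3. Section thoracic and lumbar cord for ChAT and VGLUT1. Count contacts on motor neuron cell bodies and proximal dendrites by column. In lumbar sections, the limb-supplying lateral column is your internal control for the back-supplying median column.
4. If the answer is borderline, pair parvalbumin with hybridization for Tox, C1ql2, or Gabrg1 plus Efna5, marking back, abdominal and limb types respectively. Try the probes on normal adults first, as their validation comes from embryos and newborns.
5. Breed your driver to a reporter and measure proprioceptor labeling at each level to predict the loss. A TRPV1 antibody on adult tissue cannot substitute.

How many of these cells an ablation kills, and whether that causes sway, remains uncertain. If back endings and median column contacts are depleted, your model cannot credit the deficit solely to nociception. An adult ablation that depends on current Trpv1 expression may then separate the two explanations.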